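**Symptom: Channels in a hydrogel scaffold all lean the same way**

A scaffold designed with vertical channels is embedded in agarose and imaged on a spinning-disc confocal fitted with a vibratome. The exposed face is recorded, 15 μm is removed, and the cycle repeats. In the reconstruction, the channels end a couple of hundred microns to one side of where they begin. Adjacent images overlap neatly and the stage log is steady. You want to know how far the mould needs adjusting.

**Possible cause.** The reconstruction may be sheared. Even when imaging precedes cutting, tiny shifts can accumulate into a convincing lean. The stage log misses movement of the block itself, and aligning on the channels removes real and false tilt alike. Leave the mould alone until you have an independent reference.

**Remedy.** Embed another scaffold with fluorescent agarose spheres about 90 μm wide, enough for a few hundred per image. Every slice through a sphere should have the same lateral centre.

Fit those centres and their uncertainties σ, then link nearest neighbours across cuts. For each bead shared by images i and j, write r = (x_i − x_j) − (d_i − d_j). Fix one offset at zero and minimise Σr²/(σ_i² + σ_j²) over all offsets d together. Repeat for y, subtract the offsets, and remeasure the channels.

**Confirmation.** Beads excluded from the fit should now show no consistent lean. If so, any remaining channel tilt belongs to the scaffold or its mounting. The blade's push is a suspected but unproven cause, so check whether your offsets grow along its direction of travel.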